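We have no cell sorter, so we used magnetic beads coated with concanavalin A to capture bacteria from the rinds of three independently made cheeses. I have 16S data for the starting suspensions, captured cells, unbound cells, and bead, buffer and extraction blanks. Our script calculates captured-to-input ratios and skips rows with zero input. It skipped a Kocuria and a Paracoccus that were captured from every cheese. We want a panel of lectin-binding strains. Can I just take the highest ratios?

Culture the recurring skipped variants as well as your highest scorers, provided they hold up against the controls. Beads can concentrate binders that were too scarce to detect in the suspension, so your script may be dropping useful strains. They could have come from brine, hands or the bench and still bind concanavalin A.

Keep them on an unscored list, because adding a pseudocount would merely manufacture a ratio. Give lower priority to any that reach similar levels in your blanks or in an unbound sample of matched cell number. This matters because DNA from a shared bead lot would recur in every capture.

Obtain each species matching the remaining variants and repeat the capture with pure cultures. Compare lectin beads, beads without lectin, and lectin beads preincubated with methyl alpha-D-mannopyranoside. Specific capture must depend on the lectin and decrease with the sugar.

There is too little evidence to predict how many will pass, so let that assay decide. Describe successes as binders detected only after capture, and seek independent evidence before calling them rind inhabitants.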